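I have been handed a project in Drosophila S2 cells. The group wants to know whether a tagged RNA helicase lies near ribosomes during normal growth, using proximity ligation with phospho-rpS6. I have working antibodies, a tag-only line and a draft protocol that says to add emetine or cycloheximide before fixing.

Dots arise where both epitopes are still close at fixation, so stalling ribosomes helps me only if the helicase stays. Emetine or heavy cycloheximide (200 µg/ml, one hour) might lose it, with eIF2α phosphorylation flagging initiation arrest. I will therefore begin with 100 µg/ml cycloheximide for 15 minutes at culture temperature. After subtracting tag-only counts, I want treated divided by vehicle to be around one, with phospho-eIF2α unchanged relative to total on a blot. If not, I will ease off or skip the drug. I cannot assume flies follow one protein in human cells.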